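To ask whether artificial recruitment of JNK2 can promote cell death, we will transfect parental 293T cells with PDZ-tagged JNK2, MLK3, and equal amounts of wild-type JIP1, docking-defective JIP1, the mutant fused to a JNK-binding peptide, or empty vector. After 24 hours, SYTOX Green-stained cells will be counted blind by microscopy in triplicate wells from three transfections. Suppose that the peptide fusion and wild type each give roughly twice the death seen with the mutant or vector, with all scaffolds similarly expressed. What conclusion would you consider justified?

The natural reading is that recruiting JNK to JIP1 promotes cell death, and that an artificial binding site can do the job of the native one. Disabling docking reduces death to the vector level, while adding a JNK-binding peptide to that same mutant restores it to the wild-type level. Similar scaffold expression excludes a simple difference in abundance, and blind counting across three transfections makes scoring bias an unlikely explanation.

Parental 293T cells retain their own JIP1 and JNK, so it is reasonable to ask whether these could produce the pattern. Endogenous scaffold is present in every group, however, and its contribution is already included in the vector baseline, along with any toxicity from MLK3 or transfection. To explain the rescue, it would have to act selectively with the peptide fusion and not with the otherwise matching mutant, and there is little reason to expect that. The peptide may also recruit some endogenous JNK, but overexpressed JNK2 should be the main available partner, and that contribution would still represent artificial recruitment. The PDZ tag on JNK2 is likewise common to all groups.

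The straightforward conclusion holds. In 293T cells expressing JNK2 and MLK3, artificial recruitment through the peptide restores the ability of docking-defective JIP1 to promote death, giving roughly a twofold increase at 24 hours, comparable to that with wild-type JIP1.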